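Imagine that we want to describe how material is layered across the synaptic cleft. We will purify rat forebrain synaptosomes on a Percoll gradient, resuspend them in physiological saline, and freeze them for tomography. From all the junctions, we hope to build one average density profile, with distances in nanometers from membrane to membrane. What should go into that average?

Look first at the postsynaptic side. Is it sealed, or just an open patch? In a crude, low-salt rat hippocampal preparation, open clefts run about 30% wider than intact cultured ones, while sealed clefts stay near the cultured width. Averaging such different spacings would smear our layers.

We have changed the tissue, buffer and purification, so we cannot borrow that percentage. We check by classifying first, then measuring about ten of each per preparation with identical landmarks, preferably three times over. We will build two profiles, and compare both with intact synapses before presenting either as native architecture.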